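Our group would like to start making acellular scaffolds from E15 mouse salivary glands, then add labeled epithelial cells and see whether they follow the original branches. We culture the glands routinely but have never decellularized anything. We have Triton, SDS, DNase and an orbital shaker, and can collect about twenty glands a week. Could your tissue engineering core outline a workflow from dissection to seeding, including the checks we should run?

I'd lightly crosslink the glands first, because E15 matrix is likely to collapse once its cells go. Order MES and the carbodiimide EDC, which, unlike PFA, is thought to stay outside intact cells, leaving them removable. The EDC step is a pancreas and NaOH method, so treat these conditions as starting points.

1. Dissect as usual, let the glands attach to your culture filters for several hours, and photograph the branches. Keep four as untreated controls. Give eight 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7, then rinse well.

2. Divide these and the remaining eight between 0.5% Triton for 30 to 60 minutes and 0.05% SDS for 10 to 20 minutes. Extend as needed, skip the shaker and keep them submerged.

3. Rinse thoroughly, then apply DNase at about 100 U/mL with magnesium and calcium for an hour at 37 °C. Wash in several changes of sterile PBS with antibiotics over three days.

4. Check removal with DAPI, phalloidin and E-cadherin, and confirm open branches by confocal imaging of laminin or collagen IV. If they collapse despite EDC, cover the next batch with thin 1% low-melting agarose before detergent.

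5. Equilibrate in medium overnight, expose the main duct, and microinject labeled cells or place an epithelial rudiment against it. Cells dropped on top tend to stay outside.

6. Check viability at 24 hours and image daily for five days against the original outlines. Include cells in Matrigel alone to distinguish guidance from spontaneous branching.

Spend the first two weeks getting open branches before you seed.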